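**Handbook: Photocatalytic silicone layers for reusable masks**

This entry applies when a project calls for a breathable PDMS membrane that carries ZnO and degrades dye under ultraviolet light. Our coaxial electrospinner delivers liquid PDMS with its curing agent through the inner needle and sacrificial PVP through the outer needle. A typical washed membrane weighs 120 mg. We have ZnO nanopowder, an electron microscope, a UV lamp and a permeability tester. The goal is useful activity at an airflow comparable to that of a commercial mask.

The order of operations matters most: cure, wash and only then add ZnO. Dispersing it in the PVP feed looks efficient but can yield a film that passes almost no air, while retaining only about 1 wt% ZnO. The particles may impede crosslinking or promote mixing between core and shell. Neither explanation is established.

1. **Spin with no particles in either feed.** Collect on mesh at 100 °C. Make several extra mats as controls, because even plain ones often miss the airflow target.
2. **Cure for 24 hours at 100 °C.** This fixes the network while the shell still supports it.
3. **Rinse three times with ethanol.** Removing the PVP exposes the surface that will carry the oxide.
4. **Immerse the supported mat in ZnO in isopropanol.** Use 0.1–0.35 mg/mL and supply 4–14% of the membrane's mass. Volume equals ZnO mass divided by concentration, so 14% of 120 mg is 16.8 mg, requiring 48 mL at 0.35 mg/mL. Expect aggregates if you supply more than about a fifth of the membrane's mass.
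5. **Irradiate at 365 nm and 5 mW/cm² for two hours.** This grafts the particles. Rinse away the excess and dry.
6. **Check the finished membrane for airflow and fusion.** Aim for about 80–180 L/(m²·s) at 100 Pa. Images taken before washing cannot qualify a batch, because the shell hides the core's condition. Good activity cannot either, because airtight films can be highly active.
7. **Test dye loss against a UV-exposed plain control.** Adopt the lowest adequate loading. Around 3 wt% retained may add nothing, whereas around 7 wt% should be active but can make airflow less consistent.
8. **Measure filtration separately.** Alcohol removes electrostatic charge, and one layer may let through roughly a third of submicron particles.

Support for this procedure is limited to one ZnO, PDMS and PVP system. With another particle or curable core, check a small washed batch for film formation first.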